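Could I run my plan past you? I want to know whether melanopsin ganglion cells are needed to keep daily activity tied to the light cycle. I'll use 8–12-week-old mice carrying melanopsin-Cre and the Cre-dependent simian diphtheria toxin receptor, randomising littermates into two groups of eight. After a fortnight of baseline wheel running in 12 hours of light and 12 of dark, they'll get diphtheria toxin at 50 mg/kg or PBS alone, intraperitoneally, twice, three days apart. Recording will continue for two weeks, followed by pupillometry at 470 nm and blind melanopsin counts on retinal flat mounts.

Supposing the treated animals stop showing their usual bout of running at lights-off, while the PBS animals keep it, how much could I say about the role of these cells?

The comparison has to isolate the loss of melanopsin cells, yet the two groups also differ in exposure to the toxin itself. PBS controls for handling and injection, and the shared genotype controls for Cre and the receptor, but any general toxicity falls entirely on the treated group.

How much that matters depends on the dose. Receptor-mediated ablation normally uses micrograms per kilogram, so 50 mg/kg is roughly a thousand times the usual upper range and looks like a unit error. Mice are resistant because their own receptor binds the toxin poorly, but that protection is relative. At the stated dose, severe illness or death is likely regardless of genotype. A sick mouse stops running at lights-off whether or not it detects light. Depleted retinal counts and weak pupil responses in survivors would show that ablation occurred without showing that it caused the inactivity.

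The readout also needs care. A healthy mouse deprived of light input to its clock should keep running, with onsets drifting according to its internal period. With a period of roughly 23.5 hours, the drift would amount to about seven hours over a fortnight. Both drifting and collapsed activity remove the bout at lights-off, but only drifting demonstrates lost entrainment.

As written, the result would therefore say almost nothing about these cells, because poisoning would be the likeliest explanation. The dose should be corrected before any animal is injected, presumably to 50 µg/kg, with tolerability and ablation confirmed in a small pilot. Cre-negative littermates should receive the same toxin, and weight and total activity should be followed. If healthy ablated mice then free-run and ignore a shifted light cycle while toxin-treated controls entrain, the cells can be called necessary for entrainment in adults.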